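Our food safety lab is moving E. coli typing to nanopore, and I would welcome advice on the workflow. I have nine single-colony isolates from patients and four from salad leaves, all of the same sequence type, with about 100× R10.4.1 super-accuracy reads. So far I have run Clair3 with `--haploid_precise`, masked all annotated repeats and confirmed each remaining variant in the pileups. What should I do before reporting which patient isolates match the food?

Your pileups confirm what Clair3 reported, but they cannot reveal positions it left out of every VCF. That option removes anything judged heterozygous, including some well-supported true SNPs. A mutation separating patients from food could therefore be absent altogether. Simply allowing heterozygous calls would cost you far more in false positives than you would gain.

Keep your 100× reads mapped to a closely related, finished genome. Confirm that Clair3 used the matching model with `--include_all_ctgs --no_phasing_for_fa --haploid_precise`. Then make the change that matters most, which is to have BCFtools or PACU search those alignments independently, across the whole genome.

Give each caller its own quality threshold, based on the spread of its scores, and begin with an allele frequency of about 0.8. Demanding quality 30 and frequency 0.9 loses good nanopore calls.

Take the union of their positions over all thirteen isolates and reread the bases at each position in each isolate. Both strands must show a clear majority for the same base, or the entry becomes N. Never assume that a missing record means reference. For disputed positions, repeat Clair3 without the haploid option, and reinstate a heterozygous call only with backing from the other caller and the counts.

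Next, lift your mask wherever reads map uniquely at normal depth, because long reads can resolve SNPs there. If recombination needs removing, run Gubbins for each caller and compare the excluded regions.

Before reporting, compare positions and alleles, as equal distances can conceal different SNPs. Draw both callers' trees and leave contradictory branches unresolved. Test marginal food matches with Snippy on Medaka-polished Flye assemblies. Mapping is a sensible default, but the better approach varies by organism, so check both against Illumina data from some of these isolates.

That validation matters because the pooling and rescue are unbenchmarked, the mislabelling is documented for only one Clair3 version in a few Enterobacterales, and both callers inherit the same basecalling errors. Do not use this workflow on mixed cultures.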